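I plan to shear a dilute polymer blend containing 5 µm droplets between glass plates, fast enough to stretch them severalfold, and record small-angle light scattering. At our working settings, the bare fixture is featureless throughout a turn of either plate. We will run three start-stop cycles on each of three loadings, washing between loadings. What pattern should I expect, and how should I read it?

With rotating glass in the beam, I would first ask whose pattern you will be seeing, since windows can scatter as well as samples. On some rheometers the fixture draws a streak perpendicular to flow at certain plate angles, creating a false impression of alignment.

Such a streak shows itself without a sample once the responsible patch comes round. Your fixture gives nothing at any angle under the same settings, so that explanation is already covered and the ordinary reading applies.

Expect a circular pattern at rest. Under shear it should narrow into a streak perpendicular to flow, because objects scatter over smaller angles along their longer dimension. It should become round again as the droplets relax. If this repeats across your cycles and loadings, read it as droplet elongation, and analyse the full azimuthal profile with the streak left in.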